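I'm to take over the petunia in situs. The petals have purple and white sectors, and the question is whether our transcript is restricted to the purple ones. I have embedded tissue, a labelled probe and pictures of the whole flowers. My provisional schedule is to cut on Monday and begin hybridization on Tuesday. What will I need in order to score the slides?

I'll need to know where purple falls in each slice, which whole-flower pictures don't directly show. In snapdragon, on admittedly scant evidence, water-soluble petal pigments can last into wax sections and then vanish during dewaxing and subsequent processing. That isn't established for petunia, but Tuesday's run could remove something useful before I've seen it. So I'll cut across the sectors and inspect the slides in wax. If there is colour, I'll photograph it and number the sections, as a guide for scoring their signal later. That inspection goes on Monday's schedule.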